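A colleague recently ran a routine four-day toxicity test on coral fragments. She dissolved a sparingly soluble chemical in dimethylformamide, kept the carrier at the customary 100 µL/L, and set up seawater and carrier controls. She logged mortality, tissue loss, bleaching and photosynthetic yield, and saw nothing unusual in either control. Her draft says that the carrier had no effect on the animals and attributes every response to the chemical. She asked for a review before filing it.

The claim about the carrier goes beyond what she measured. In *Montipora digitata*, dimethylformamide (DMF) can trigger ejection of the digestive mesenterial filaments at doses lower than hers, while everything she logged can look normal with fifteen times as much. Her corals may have been stressed in every spiked vessel. Whether that would shift the chemical's toxicity is unknown.

The best remedy is to repeat the test without a carrier. She should stir more chemical than will dissolve into seawater, in glass, for at least two days at test temperature. After it has stood for an hour or longer, she should take the middle 80% with a glass pipette, avoiding solids. That liquid sets the top concentration. A pilot should guide the seawater dilutions, since bleaching can appear far below lethal levels. A very hydrophobic or unstable chemical may call for passive dosing or flow-through.

If she must use DMF, she should aim for no more than about 6 µL/L in every treatment, keep both controls, and score ejected filaments and deeply retracted polyps under a stereomicroscope. More of either in the carrier control means cutting the dose and reporting possible confounding. This guidance rests on one clone, so that comparison is her check on her own animals.

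Either way, each group needs six fragments in separate vessels. A positive control of 80 µg/L CuCl₂ should bleach them without affecting survival or yield. She should transfer fragments to new solutions at 48 h, analyse new and spent water, and renew sooner if over 20% is lost. Recovery, 100 × measured/nominal, outside 80–120% requires mean measured concentrations.

Bleaching is the rise in greyscale brightness between standardized photographs, scaled over the experiment as 100 × (value − minimum)/(maximum − minimum). Under the proposed limits, negative controls should score 30% or less, start with Fv/Fm of at least 0.45, all survive, and include at most one fragment with tissue loss. Her conclusion should use the smaller of the bleaching EC50 and the LC50.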